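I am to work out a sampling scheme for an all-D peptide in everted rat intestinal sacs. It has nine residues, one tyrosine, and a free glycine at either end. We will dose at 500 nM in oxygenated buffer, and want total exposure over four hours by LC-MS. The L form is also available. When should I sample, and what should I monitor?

If I called the peptide indigestible, one early sample would do. But I would be taking a protective change as absolute, when weakened interactions can still achieve plenty given enough opportunity. I think of inhibitory tails fused to proteins: a mutation that ruins ordinary binding can leave the tail fully inhibitory, probably because it is held so near its site.

My peptidases get their opportunity from a large mucosal surface and a long incubation. Assuming a steady concentration could overstate exposure severalfold.

The glycines are the opening, since they have no D version. On pig jejunum such ends can be trimmed despite adjacent D-residues, with survival only about doubled. Results elsewhere are mixed, and for rat sacs this is just a suspicion.

I'll measure the L half-life first, double it, and put five pilot samples within two of those predicted half-lives, plus one at four hours. Standards will run from 5 to 600 nM. I'll monitor loss from each end and both, as the L form's chief fragment may not be the D form's. Then I'll fit log concentration against time, check for curvature, and set the final schedule.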